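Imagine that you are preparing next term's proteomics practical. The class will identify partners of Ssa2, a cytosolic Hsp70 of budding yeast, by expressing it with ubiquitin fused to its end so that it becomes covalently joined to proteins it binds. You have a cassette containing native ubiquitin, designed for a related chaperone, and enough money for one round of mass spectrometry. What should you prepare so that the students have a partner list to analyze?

You will be tempted to drop Ssa2 into the cassette and trust the family resemblance. Consider how two human chaperones behave in U2OS cells. HSP70 works with native ubiquitin. HSC70, which is 85% identical, gives next to no significant partners until you change ubiquitin's lysine 48 to arginine, and then it gives hundreds or more. My own hunch is that chains form on that lysine and drag the catch off to the proteasome.

Will Ssa2 in yeast have the same trouble? It might not, but you don't want to find out with the class's only run. So make four strains: the K48R fusion, the native fusion, and a version of each without the final two glycines. Those ΔGG controls cannot conjugate. Grow them together, and blot to see how much bait there is and whether conjugates form a ladder above it. Then purify on a small scale and look for known Ssa2 partners.

The native version earns a place only by enriching those partners over its control about as well as the mutant does. Plan the practical around K48R, and run the four-strain pilot before term.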